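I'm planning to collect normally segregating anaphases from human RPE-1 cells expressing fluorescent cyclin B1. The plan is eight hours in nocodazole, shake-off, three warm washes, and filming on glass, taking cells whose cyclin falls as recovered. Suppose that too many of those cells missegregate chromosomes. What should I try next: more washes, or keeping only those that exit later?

Both fixes keep your selection rule, which treats leaving an arrest as evidence that its cause has gone. Where many separate faults sustain an arrest and are cleared one by one, the final few may be too weak to hold it.

Your faults are unattached kinetochores, and falling cyclin shows only that the APC/C destruction machinery is active. If it starts early, your "recovered" group includes unready cells, and you could spend weeks blaming the washes.

This happens in budding yeast. After washout from a long nocodazole arrest, around 60% of cells that fully degrade the cyclin Clb2 can begin with the checkpoint protein Mad2 still at kinetochores, probably because partial reattachment weakens the arrest. A late exit doesn't exclude it. That proportion isn't established for mammalian cells, so here it is only a suspicion. Washout in human cells also produces kinetochores attached to both poles, which the checkpoint largely misses.

I would next film a Mad2 reporter alongside cyclin B1, at native expression, since extra Mad2 can alter exit. Take stacks spanning all the chromosomes, and score foci at the onset of rapid, sustained cyclin loss. Persistent foci would indicate slippage, while their absence would point towards other errors. Follow both classes through anaphase, and call the checkpoint satisfied only where Mad2 cleared first.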